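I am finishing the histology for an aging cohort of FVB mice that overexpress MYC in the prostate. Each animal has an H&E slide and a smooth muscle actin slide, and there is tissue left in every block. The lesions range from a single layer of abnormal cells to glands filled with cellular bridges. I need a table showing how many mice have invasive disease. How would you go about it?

The tempting shortcut is to count mice with unsheathed glands. That inflates incidence, because pre-invasive cribriform lesions frequently have almost no smooth muscle yet retain basal cells.

Run p63 or keratin 5 on the next sections, using normal glands as controls. Enter a mouse under unequivocal carcinoma only if infiltrating glands are entirely negative, including on a deeper cut. Give apparent microinvasion its own column. Look for it budding from cribriform glands, and expect quieter nuclei than in prostatic intraepithelial neoplasia, or you may pass over it.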